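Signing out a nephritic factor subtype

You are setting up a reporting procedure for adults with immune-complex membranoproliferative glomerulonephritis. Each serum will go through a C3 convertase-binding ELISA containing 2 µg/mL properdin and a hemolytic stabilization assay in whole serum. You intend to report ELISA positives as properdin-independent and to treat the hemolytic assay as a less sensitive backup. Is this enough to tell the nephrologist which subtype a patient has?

A quick sign-out would label properdin-inhibited sera as independent and dismiss their negative hemolysis as poor sensitivity. These sera stabilize convertase only when properdin is blocked, yet most retain enough binding to pass your ELISA. If antibody and properdin contest the same site, that could account for the partial loss of signal.

To resolve the subtype, add a hemolytic arm containing Salp20 at 6.25 µg/mL of undiluted serum. Use equal parts patient and normal serum in the two-step rabbit erythrocyte assay. Score the Salp20 arm at 50 and 60 minutes and the untreated arm at 30 and 40, relative to similarly treated pooled serum. Set separate cutoffs three standard deviations above the healthy donor mean, excluding outliers.

An ELISA titration can support the call. Inhibited samples lose half their binding at around 1–4 µg/mL properdin and independent ones need more, but that range is only a guide to read beside typed controls.

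Report inhibited when only the Salp20 arm is positive, dependent when only the untreated arm is, and independent when both are.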